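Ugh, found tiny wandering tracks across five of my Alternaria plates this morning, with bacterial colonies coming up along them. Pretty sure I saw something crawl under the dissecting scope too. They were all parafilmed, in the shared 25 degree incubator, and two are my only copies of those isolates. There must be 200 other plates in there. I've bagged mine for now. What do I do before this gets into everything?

That's almost certainly culture mites, which get through Parafilm. Tell the other users now, and stop plates leaving the incubator for clean areas. Autoclave the three replaceable plates in their bags, and keep the two unique ones boxed separately, standing on a platform in soapy water.

Today, have everyone check their plates under the dissecting scope, oldest first, for tracks, mites and eggs. Old cultures and plant material are the usual sources. Autoclave expendable infested plates and quarantine the rest in boxes ringed with double-sided tape. Empty the incubator, wash it with detergent, including the door seal, then wipe with 70% ethanol. Ethanol won't reliably kill eggs, so once it's dry, run it at 60 °C overnight if it can, or repeat the cleaning in a week. Wipe the microscope and bench too.

Rescue your two isolates today as well. Take several hyphal tips from each, well away from tracks, onto separate plates of PDA with streptomycin or chloramphenicol at 50 to 100 mg/l. Check daily and transfer from the margin twice more. If mites follow, freeze a sporulating piece at minus 20 °C for two or three days and replate, as Alternaria conidia usually survive much better than mites. Keep the originals until the rescues are clean, then store stocks in 15% glycerol at minus 80 °C.

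Recheck the quarantined plates twice weekly for three weeks to catch late hatchers.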